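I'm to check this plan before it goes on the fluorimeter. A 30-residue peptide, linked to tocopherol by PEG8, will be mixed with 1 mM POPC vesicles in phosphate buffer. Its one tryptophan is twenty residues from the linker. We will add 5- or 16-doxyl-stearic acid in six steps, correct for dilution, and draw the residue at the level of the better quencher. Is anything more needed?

The titration is ordinary, but the last step equates a label's place along a chain with its place in space. That works for a stiff rod. A chain that can double back carries its label to other levels, and whatever it touches there gets the wrong address.

Carbon 16 is near the free end of just such a chain, and our tryptophan has enough tether to remain in water. In this sort of system, a surface residue can be quenched by 16-doxyl with no effect from 5-doxyl. Snorkeling is the probable reason, although it is inferred and doesn't wholly account for the silent shallow probe. Our figure would show insertion that isn't there.

So the plan needs more. I'll specify that this pattern gives no depth and calls for a check on probe incorporation. To locate the residue, I'll add acrylamide titrations with and without vesicles, exciting at 290 nm. Keeping around 60% or more of the buffer quenching constant would fit exposure, and an untagged control will show how much it falls without anchoring. I'll also look for brightening and a blue shift. Unbound peptide would mimic exposure, so I'll measure binding through the di-8-ANEPPS excitation ratio. If the peptide binds, stays accessible and shows no blue shift, I'll draw tocopherol inside the bilayer and tryptophan at the headgroups.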